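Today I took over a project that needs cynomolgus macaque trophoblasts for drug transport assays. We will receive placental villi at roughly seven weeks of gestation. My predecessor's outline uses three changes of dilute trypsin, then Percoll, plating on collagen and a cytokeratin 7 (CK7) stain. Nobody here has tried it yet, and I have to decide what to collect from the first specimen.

I should keep digesting beyond round three. In young rhesus villi, the plentiful, clean trophoblasts can arrive in rounds 4–8, with little stroma after Percoll and plating. That timing may differ in cynomolgus tissue, so I will process eight rounds separately. After 24 hours of culture, I will count CK7-positive, vimentin-negative cells over total nuclei, because CK7 alone would conceal early double-positive cells. I will keep rounds that reach 90% and yield, attach and thaw well, stopping when yield declines or vimentin-only cells rise.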